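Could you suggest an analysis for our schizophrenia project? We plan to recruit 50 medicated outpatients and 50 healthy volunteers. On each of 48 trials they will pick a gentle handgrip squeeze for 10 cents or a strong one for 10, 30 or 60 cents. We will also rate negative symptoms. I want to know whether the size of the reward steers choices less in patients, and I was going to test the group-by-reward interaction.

Keep that test, but first find out who picks the strong squeeze on all 48 trials. In some schizophrenia samples on this kind of grip task, about a quarter of patients do, around three times the control rate. Their reward curves are flat, and the interaction can be significant only while they are included, even though no single reward level separates the groups. Laboratories disagree here, and the excess is reportedly absent in some patient data, so your own counts matter.

1. Tabulate the number and percentage of these participants in each group.
2. Estimate the group difference at each reward, and in the rise from 10 to 60 cents, with confidence intervals.
3. Repeat without these participants, removing them from both groups. Rerun the negative-symptom correlations too.
4. Compare the estimates themselves, since a smaller sample can lose significance through reduced power alone.

If such participants are few, evenly spread and barely affect the estimates, give the counts and use everyone. Otherwise, publish the rates and both analyses, and state whether the interaction depends on them.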